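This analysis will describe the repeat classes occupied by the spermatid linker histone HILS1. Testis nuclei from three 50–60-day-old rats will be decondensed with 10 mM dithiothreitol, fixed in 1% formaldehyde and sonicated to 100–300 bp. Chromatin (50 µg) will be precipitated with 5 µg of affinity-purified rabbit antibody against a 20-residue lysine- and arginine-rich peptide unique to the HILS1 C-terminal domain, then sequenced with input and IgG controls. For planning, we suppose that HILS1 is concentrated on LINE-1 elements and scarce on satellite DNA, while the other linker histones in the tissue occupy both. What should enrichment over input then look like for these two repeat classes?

A HILS1 molecule begins on spermatid linker DNA, mostly within LINE-1, and remains unfixed while the nuclei are isolated and treated with dithiothreitol. Linker histones bind reversibly, so it could let go during this wait and settle elsewhere before formaldehyde arrives. To erase the pattern, however, much of the population would have to move and lose its binding preference. Dithiothreitol reduces disulfides, loosening the protamine network of the most mature nuclei, but does not disrupt the electrostatic contacts holding a linker histone to DNA. No high salt or polyanion such as heparin is described. With a brief, cold, low-salt treatment, some blurring is more plausible than wholesale transfer onto satellites. Washing out the reductant and fixing promptly should capture HILS1 largely where it was.

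After crosslinking and sonication, the molecule meets the antibody among fragments carrying other linker histones, whose tails are also very basic. Cross-reaction would bring down both repeat classes and flatten the contrast. For that to dominate, those histones would have to supply a substantial share of the recovered DNA. Similar charge is not the same as a shared epitope, and an antibody affinity-purified against a unique sequence should favour HILS1. IgG does not test this, but a blot against testis and somatic linker histones would.

The recovered fragments should therefore reflect the supposed distribution, with LINE-1 enriched over input and above IgG, and satellite DNA unenriched or, more likely, depleted, giving a negative log ratio. The other linker histones do not generate satellite signal merely by being there. Because LINE-1 makes up roughly a fifth of the rat genome, its class-wide enrichment cannot exceed about fivefold, and a considerably smaller rise would still fit a real preference.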